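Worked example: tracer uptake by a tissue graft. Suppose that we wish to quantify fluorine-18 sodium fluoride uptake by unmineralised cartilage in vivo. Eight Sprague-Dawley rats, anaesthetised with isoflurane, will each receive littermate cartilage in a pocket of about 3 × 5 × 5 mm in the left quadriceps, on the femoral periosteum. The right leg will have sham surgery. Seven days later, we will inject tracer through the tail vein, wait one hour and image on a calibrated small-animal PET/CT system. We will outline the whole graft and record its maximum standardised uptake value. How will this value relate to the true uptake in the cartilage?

Start with where the fluoride goes. It exchanges into hydroxyapatite and clears quickly from blood and soft tissue, so after an hour the femur will be intensely labelled while unmineralised cartilage holds very little. As a rough estimate, bone will exceed cartilage by tenfold or more.

That contrast matters because your graft touches the periosteum. Small-animal PET typically resolves about 1 to 2 mm, and the graft is at most about 3 mm thick, so bone signal will spread well into your outline. Spill-in of just a tenth of the bone concentration could equal the true cartilage signal, and voxels at the interface will probably receive considerably more. Taking the maximum selects exactly those voxels. A small object can also lose signal through blurring, but here it has little to lose and much to gain.

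Surgery adds a second problem. Disturbed periosteum can be forming new bone by day seven, increasing fluoride uptake directly beneath the graft. The sham leg will show some of this, but subtraction will be unreliable because the graft may provoke its own reaction, and small differences in outline placement will strongly affect the maximum.

Your value will therefore overestimate cartilage uptake, probably severalfold, and will mainly report the adjacent femur. Scanner calibration does not correct this. If the site is flexible, implant the graft in muscle at least 5 mm or so from bone and use a CT-defined mean with partial-volume correction. If periosteal contact is essential, dissect the graft free after imaging, weigh and gamma-count it, and confirm histologically that it remains unmineralised.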